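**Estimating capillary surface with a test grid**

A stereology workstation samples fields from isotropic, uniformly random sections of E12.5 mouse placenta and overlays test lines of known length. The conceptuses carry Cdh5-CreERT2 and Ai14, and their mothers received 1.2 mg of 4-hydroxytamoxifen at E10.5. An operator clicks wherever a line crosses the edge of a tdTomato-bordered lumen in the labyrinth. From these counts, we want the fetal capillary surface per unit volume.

Each click arises because a cell bordering a lumen, or its ancestor, recombined the reporter after the pulse. Nothing in that process requires the cell to be endothelial.

Follow a line from maternal to fetal blood. It meets sinusoidal trophoblast giant cells and then MCT1-positive syncytiotrophoblast I, both labeled, probably through trophoblast Cdh5 expression. Next comes MCT4-positive syncytiotrophoblast II, which is unlabeled. Last comes mostly labeled endothelium, enclosing blood in which some 70% of hematopoietic progenitors are red. Both circulations thus generate clicks.

Let F and M be the numbers of crossings of fetal and maternal luminal boundaries, and let L be the total line length over labyrinth. The desired surface density is:

S = 2F/L

If fractions e and t of those boundaries appear red, the operator instead obtains:

S(red) = 2(eF + tM)/L

Dividing gives:

S(red)/S = e + tM/F

With e near one, the maternal term inflates the estimate, and sampling more fields cannot remove it. Because t is unknown, no standard correction exists. We must obtain F independently of the reporter.

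1. Stain for tdTomato with both MCT1 and MCT4, and resolve the layers confocally. MCT4 alone examines only the trophoblast layer that lacks label.
2. Confirm that signal on the maternal side of MCT4 belongs to MCT1-positive syncytium or large-nucleated giant cells.
3. Stain adjacent sections for Endomucin or CD34. Count crossings of marker-lined luminal boundaries, whether red or not, and calculate 2F/L.
4. Report labeling separately for each cell type as reporter-positive, marker-positive cells over all marker-positive cells, substituting length or area for syncytia.
5. If scoring progenitors, require c-Kit, nuclear RUNX and a location within a fetal vessel, since giant cells also carry c-Kit.

The algebra is general, but the labeling pattern has limited support. Repeat the first two steps whenever the dose, stage, reporter or Cdh5 line changes.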